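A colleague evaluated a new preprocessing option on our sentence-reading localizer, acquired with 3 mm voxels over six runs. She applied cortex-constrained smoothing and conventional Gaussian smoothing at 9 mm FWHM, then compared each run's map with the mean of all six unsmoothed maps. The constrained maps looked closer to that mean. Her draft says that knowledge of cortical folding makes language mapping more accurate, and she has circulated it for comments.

Most reviewers would first check that both filters really achieve 9 mm. They could pass that check and still smooth by very different amounts. A kernel confined to a thin ribbon gathers far fewer voxels than one filling a ball, so its output may resemble an unsmoothed reference simply because less was done to it.

The draft needs two more comparators before it credits folding. One is the untouched run. If that agrees best, the constrained option was only the less damaging filter.

The other is a Gaussian with equivalent noise suppression. She should generate white noise of variance one repeatedly, process it with each reader's geometry and resampling, and invert the resulting voxelwise variance. That gives the effective count of averaged voxels. She should then reduce the Gaussian's width until the median counts in gray matter coincide. Spatial correlation makes this calibration approximate, so the task model's residual variances need inspecting as well.

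Finally, she should rescore each run against the remaining five. A lead over the calibrated Gaussian would support her interpretation. Until then, she can claim only closer agreement at equal FWHM, possibly from weaker smoothing.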